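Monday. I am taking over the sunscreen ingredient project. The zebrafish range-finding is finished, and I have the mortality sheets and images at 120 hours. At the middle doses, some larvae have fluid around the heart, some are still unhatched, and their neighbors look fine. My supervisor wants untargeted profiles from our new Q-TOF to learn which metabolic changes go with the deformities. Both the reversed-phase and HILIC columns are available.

The decision that matters most is to put one scored larva in each tube. Pooling feels safer, but edematous fish can be metabolically distinct while normal-looking siblings resemble controls, and a pool would erase the contrast I am after. A sensitive Q-TOF can also return as many filtered features from one larva as from ten.

1. Reports from other labs disagree, so I will test one, two and ten larvae here. Only a clear loss of filtered coverage or needed metabolites justifies pooling.
2. I will pick about three concentrations giving 1–20% lethality, also weighing severe effects such as failed hatching.
3. About 16 embryos per concentration go into separate wells, alongside same-clutch vehicle controls. I will score and freeze survivors individually and analyze 8–12 per condition, both normal and deformed.
4. Each is freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. Starting injections are 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
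5. Spare controls become a pooled reference at one larva equivalent. Every batch gets blanks, about five reference aliquots and a 50–200% dilution series.
6. A feature stays if its reference median is at least 2.5 times the blank median, its dilution slope is positive with R² above 0.64, its reference relative standard deviation is below 60%, and it appears in at least 80% of dilution and biological samples. I may lose over nine tenths.
7. I will divide intensities by the batch's reference median, then by the same-clutch control median.

Afterward I will mark phenotypes on a principal component plot, looking at later components if deformities dominate the first. If increased features dwindle with dose while decreased ones multiply alongside severe delay, I will suspect general toxicity and interpret a lower dose. None of this establishes which came first, the metabolic change or the deformity.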